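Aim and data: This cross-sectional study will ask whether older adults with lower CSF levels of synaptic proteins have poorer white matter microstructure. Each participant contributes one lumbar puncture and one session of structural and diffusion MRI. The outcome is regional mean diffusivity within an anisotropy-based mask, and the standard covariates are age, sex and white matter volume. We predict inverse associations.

Analysis: Ventricular expansion could yield the predicted sign through protein dilution and CSF contamination of voxels, even with this mask and these covariates. We will therefore refit every protein and region model in the same sample, adding the standardized residual of ventricular volume regressed on intracranial volume. We will present both estimates, their confidence intervals and the attenuation, 1 − (refitted estimate / initial estimate). Only estimates that hold will be described as independent of ventricular size. Substantial attenuation will be reported as unresolved between measurement effects and the neurodegeneration that enlarges ventricles.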